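A microbiologist would naturally assume that an additive is harmless if early growth, followed by heat output, is unchanged. But I read that maximal rate and nutrient affinity can shift and offset each other within that one number.

Neurons offer another case. Those firing at two opposite points of a stimulation cycle score as unresponsive, because the timings average away. Both summaries erase differences among their parts.

Now for my own job.

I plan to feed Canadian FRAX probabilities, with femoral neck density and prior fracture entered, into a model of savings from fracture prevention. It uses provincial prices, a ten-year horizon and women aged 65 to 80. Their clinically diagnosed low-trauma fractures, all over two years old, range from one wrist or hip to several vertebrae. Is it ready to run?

I have a summary too, and it will mute any component that stands apart. The prior-fracture tick is my growth rate or averaged timing, with different histories folded inside. Mine dilutes instead of cancelling, so risk after vertebral or multiple fractures will be too low, and I'd undervalue prevention for those women.

I can't unfold FRAX itself, so I'll regroup the women and use the known corrections. Those with at least two fractures get major osteoporotic fracture probability times 1.3 and hip probability times 1.7. Those with one clinical vertebral fracture get only the 1.3. Other single fractures, hip included, stay unchanged. I'll run the model on these values and keep the originals for a sensitivity analysis.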